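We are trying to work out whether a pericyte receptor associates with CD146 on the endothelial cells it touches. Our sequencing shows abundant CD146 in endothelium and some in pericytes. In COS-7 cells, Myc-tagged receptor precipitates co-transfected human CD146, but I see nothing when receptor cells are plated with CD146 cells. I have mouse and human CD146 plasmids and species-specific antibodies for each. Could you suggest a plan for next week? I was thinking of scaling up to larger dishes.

A band in this assay appears when a complex assembles at a cell contact and survives lysis. Assembly can take more than one protein per side: the receptor may first need CD146 in its own membrane before it can capture CD146 opposite. Pericytes have both, whereas your receptor cells may not. Larger dishes would not fix that, so the priority is to put CD146 into the receptor cells as well.

1. Check your COS-7 cells for endogenous CD146, and see whether the anti-human antibody recognises the monkey protein. If it does, give human CD146 a cytoplasmic tag that spares binding motifs and detect that instead.

2. Transfect the populations below, keeping receptor and human CD146 levels comparable. Never put the human plasmid into receptor cells.

| Culture | First population | Second population |
|---|---|---|
| A | Receptor | Human CD146 |
| B | Receptor and mouse CD146 | Human CD146 |
| C | Mouse CD146 | Human CD146 |
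| D | Receptor and mouse CD146 | Empty vector |

3. After about 24 hours, trypsinize, mix and grow for another 48 hours.

4. Keep some of B's two populations in separate dishes, lyse them separately and combine the extracts. This measures association occurring in the tube.

5. Precipitate Myc, then blot inputs and precipitates for receptor and both CD146 species. Only the human band identifies protein taken from a neighbour.

6. Divide human CD146 by recovered receptor. Count a culture as positive only if it exceeds D and the combined extracts, with C clean.

A positive B with a negative A supports an intercellular complex that depends on CD146 in the receptor cell. If both are positive, the added mouse protein is dispensable. If neither is, say that you could not detect association in this system.

Evidence for this kind of dependence is slim and comes from overexpression, so comparing A with B is how you find out for your pair. Even a positive leaves direct binding and importance in vessels unproven.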